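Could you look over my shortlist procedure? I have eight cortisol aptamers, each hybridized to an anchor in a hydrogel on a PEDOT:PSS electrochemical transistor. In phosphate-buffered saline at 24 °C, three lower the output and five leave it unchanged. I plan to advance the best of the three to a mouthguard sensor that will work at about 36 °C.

Rescreen all eight at 24, 30, 34, 36 and 38 °C in artificial saliva, and choose on performance around 36 °C. Because cortisol is neutral, your output reflects the DNA layer compacting or extending. Temperature alters the unbound fold, so your five blanks may be binding silently, and your favorite may fade or reverse in the mouth. A fresh baseline corrects neither. Accept reproducible, dose-dependent rises or falls, then fit the signed change against concentration, S = Smax·c/(K + c), at 36 °C. Avoid candidates that fall silent nearby.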